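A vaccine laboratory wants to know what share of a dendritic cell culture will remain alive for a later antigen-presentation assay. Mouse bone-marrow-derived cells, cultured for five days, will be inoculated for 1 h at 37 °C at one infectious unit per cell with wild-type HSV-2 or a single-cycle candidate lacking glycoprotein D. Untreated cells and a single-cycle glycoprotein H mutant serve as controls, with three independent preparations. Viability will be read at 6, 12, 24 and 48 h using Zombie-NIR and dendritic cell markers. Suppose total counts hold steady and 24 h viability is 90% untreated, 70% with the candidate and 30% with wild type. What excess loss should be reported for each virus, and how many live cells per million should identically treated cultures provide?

Zombie-NIR enters cells with damaged membranes and labels their proteins, so dim cells within the dendritic cell gate are scored as alive. Because total counts hold steady, dead cells are not disappearing from the denominator, and percentages convert directly into yields.

At one infectious unit per cell, roughly 37% of cells or more escape initial infection, and the candidate cannot spread to them. These bystanders would matter if we wanted the death rate per infected cell. The laboratory, however, wants survival of the whole culture at this dose, and the same bystanders will be present in the cultures it uses. No correction is needed.

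At 24 h, the excess loss over untreated cells is **20 percentage points for the candidate** and **60 percentage points for wild type**, equivalent to about 22% and 67% of the cells that would otherwise have survived. Per million cells, identically treated cultures should then provide about **700,000 live cells with the candidate** and **300,000 with wild type**, compared with 900,000 untreated.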